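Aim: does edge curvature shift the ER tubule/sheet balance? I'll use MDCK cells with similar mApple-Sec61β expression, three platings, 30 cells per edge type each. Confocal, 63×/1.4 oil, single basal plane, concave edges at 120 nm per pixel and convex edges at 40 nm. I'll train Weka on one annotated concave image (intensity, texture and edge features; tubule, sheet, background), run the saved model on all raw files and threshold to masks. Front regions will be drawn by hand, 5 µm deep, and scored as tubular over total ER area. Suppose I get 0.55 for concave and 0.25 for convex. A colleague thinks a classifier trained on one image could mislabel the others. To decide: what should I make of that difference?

I first ask whether the training image resembles the images being scored. With one cell line, similar expression and the same optics, a single well-annotated image can transfer reasonably well. Ordinary variation between images would hardly produce a systematic gap of 0.30.

But the pixel size changes with edge type, and Weka's filters work in pixels. A tubule blurred to roughly 250 nm spans about two pixels in the concave images and six in the convex ones. A model trained at 120 nm learns that tubules are narrow ridges and sheets are broader, smoother patches. At 40 nm, it is therefore likely to call many tubules sheets. That would lower the convex tubule fraction, exactly as observed, and a threefold scale error could plausibly explain the whole gap or even conceal an opposite effect. Taking an area ratio cannot undo wrong labels.

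I would not read 0.55 versus 0.25 as a curvature effect, because it most likely reflects the sampling mismatch in large part. I would bin the convex images 3 × 3 to 120 nm, match intensity scaling, retrain on both edge types and check against held-out annotations. Better still, I would acquire everything with identical settings. Imaging one field at both pixel sizes would measure the artefact directly.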